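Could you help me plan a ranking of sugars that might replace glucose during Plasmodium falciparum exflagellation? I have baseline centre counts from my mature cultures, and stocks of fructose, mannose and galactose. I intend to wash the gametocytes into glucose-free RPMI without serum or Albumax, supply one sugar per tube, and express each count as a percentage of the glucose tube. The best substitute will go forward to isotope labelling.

Include 0.1% human serum in all washes and activation media. With no serum, exflagellation fluctuates even when glucose is abundant, so every percentage in your ranking would have an unstable denominator. Adding 10 µL per 10 mL should restore consistency while contributing only about 5 µM glucose, far below the roughly 100 µM needed for half-maximal activity. This level comes from one strain, so check it first in three independent cultures. The glucose tube should match a control containing glucose and 10% serum, and the tube without added sugar should show no centres. Then rank your sugars.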